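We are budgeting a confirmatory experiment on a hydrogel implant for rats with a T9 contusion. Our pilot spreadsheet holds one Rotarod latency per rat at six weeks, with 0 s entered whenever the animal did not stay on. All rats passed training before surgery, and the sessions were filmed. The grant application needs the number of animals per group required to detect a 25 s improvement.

Recode the pilot videos for whether each rat tried before you estimate the variance. Fix the rule first: forepaw grasp with effort is an attempt, even if it lasts 0 s, and refusals are left blank.

The reason is that a third to a half of trained rats may refuse after injury. Suppose a fraction p refuse regardless of ability, while real latencies have mean m and standard deviation s. Scoring refusals as zero gives mean (1 − p)m and mean square (1 − p)(s² + m²). The variance is therefore (1 − p)s² + p(1 − p)m², and a difference d shrinks to (1 − p)d.

For 80% power at two-sided 5% significance, group size is about 16 × variance / difference². Taking m = 100 s, s = 30 s and p = 0.4 for illustration, those zeros multiply it roughly ninefold. With refusals separated, enroll about 16s²/[d²(1 − p)] per group.

The grasp rule is unvalidated, so have two blinded raters apply it. Refusal may reflect impairment, so also plan an analysis scoring it as zero. Unless participation is good, power the experiment on open-field scores.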